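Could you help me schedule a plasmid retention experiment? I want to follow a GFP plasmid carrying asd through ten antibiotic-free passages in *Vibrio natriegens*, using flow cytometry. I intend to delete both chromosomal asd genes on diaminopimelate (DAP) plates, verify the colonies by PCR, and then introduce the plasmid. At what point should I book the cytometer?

Deleting on DAP and transforming afterwards is the *E. coli* routine, but it could leave you with nothing to passage. On limited evidence from one *V. natriegens* strain, the last asd deletion yields no mutants despite DAP, for unknown reasons.

Give your single mutant the asd plasmid, lacking homology arms and any guide target. Attempt the second deletion there and, simultaneously, in an empty-vector strain fed DAP, lysine, threonine and methionine. Unless feeding produces DAP-dependent mutants, pursue the plasmid-first route, though it isn't proven either. Book once PCR confirms both chromosomal deletions.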